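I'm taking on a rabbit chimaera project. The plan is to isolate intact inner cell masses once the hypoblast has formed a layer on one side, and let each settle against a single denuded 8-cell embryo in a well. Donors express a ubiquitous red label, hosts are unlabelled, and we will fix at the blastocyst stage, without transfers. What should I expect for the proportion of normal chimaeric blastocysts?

The obvious worry is that rabbit embryos stripped of their coats implant poorly, but none of ours will be transferred.

What concerns me more is letting a piece with two unlike sides land at random on the cells that have to engulf it. When an established epithelium points outward, it may never be covered. The explanation is probably that one polarised layer cannot spread over another, whereas early cells in direct contact can get around it.

Our established epithelium is the hypoblast, or primitive endoderm. In mouse E4.5 aggregates, it stays on the surface instead of trophectoderm if it starts facing away from the host, and those blastocysts can implant but fail to reach term. I suspect we'll get a mixture of enclosed and exposed donors, though I can't put a number on it for rabbits. Scoring a cavity plus red cells would overstate our success.

I want the endoderm placed against the blastomeres and the epiblast facing away, as works in mice. Uniform red won't tell me which is which, and I can't assume that shape will, so I need a live hypoblast marker first. Then I'll attach a pilot set each way round, recheck them in their wells, and stain for CDX2 and an endoderm marker. If rabbits behave like mice, the endoderm-first set should show complete trophectoderm around all the red cells, and I'll assemble the rest that way.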